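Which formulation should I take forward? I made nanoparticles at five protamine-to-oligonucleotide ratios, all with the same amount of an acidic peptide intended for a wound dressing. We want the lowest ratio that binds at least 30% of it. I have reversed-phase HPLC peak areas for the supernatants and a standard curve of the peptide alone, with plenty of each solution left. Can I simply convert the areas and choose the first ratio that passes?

An acidic peptide's peak area can depend on the protamine accompanying it. With little present, some peptide may stay behind and appear in the next run, even with stronger elution. Your peptide-only curve could fail a good formulation, and differing leftover protamine could skew the comparison.

Before choosing, reinject standards and separated supernatants with 75 µg/mL extra protamine (190 µL plus 10 µL of 1.5 mg/mL), provided nothing precipitates or coelutes. This level is not widely validated. Confirm that protamine-only blanks show negligible carry-over and that further protamine leaves areas unchanged.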